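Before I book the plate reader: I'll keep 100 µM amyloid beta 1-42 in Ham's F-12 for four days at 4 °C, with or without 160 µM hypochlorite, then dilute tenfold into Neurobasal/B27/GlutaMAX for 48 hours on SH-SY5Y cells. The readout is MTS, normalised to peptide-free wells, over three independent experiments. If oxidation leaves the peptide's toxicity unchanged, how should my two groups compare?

The first thing to consider is whether carried-over oxidant could harm the cells independently of the peptide. Tenfold dilution gives at most 16 µM hypochlorite, and that assumes none has reacted. In practice, the peptide and F-12's cysteine, methionine and other amino acids will consume it within seconds. Any resulting chloramines have four days to react or decay, and then meet a large excess of scavengers in Neurobasal/B27. The few micromolar of methionine or its sulfoxide carried over are trivial beside the medium's own methionine. None of this should noticeably shift MTS.

That same scavenging means F-12 competes with your peptide for oxidant. At 100 µM, Met35 is a reasonable competitor, but conversion may be incomplete. This doesn't alter your prediction, although you would want a mass spectrum confirming oxidation before interpreting a null result.

If toxicity is unchanged, your two groups should give the same normalised MTS signal within experimental scatter. Both receive 10 µM peptide and will probably fall below the peptide-free wells by a similar amount. Give those reference wells the same 10% F-12, and go ahead and book the reader.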